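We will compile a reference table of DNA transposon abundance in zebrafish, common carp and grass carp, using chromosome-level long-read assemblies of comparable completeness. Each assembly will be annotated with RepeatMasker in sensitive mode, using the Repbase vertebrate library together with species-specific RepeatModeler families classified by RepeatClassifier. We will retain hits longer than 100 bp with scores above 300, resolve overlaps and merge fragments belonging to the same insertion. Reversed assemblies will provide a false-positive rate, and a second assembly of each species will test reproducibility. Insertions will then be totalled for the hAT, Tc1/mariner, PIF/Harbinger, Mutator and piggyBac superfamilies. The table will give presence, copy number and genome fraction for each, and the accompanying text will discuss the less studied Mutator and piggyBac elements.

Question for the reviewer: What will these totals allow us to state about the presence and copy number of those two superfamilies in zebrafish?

Every count in this table will inherit its superfamily name from a library sequence. RepeatMasker establishes that a stretch of genome resembles a consensus, but it does not test whether that consensus was correctly named. RepeatClassifier also assigns names by similarity to known repeats and proteins, so its agreement with Repbase is not independent confirmation.

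Several ordinary concerns are well covered. Long-read assemblies of comparable completeness make widespread collapse of repeats unlikely, and merging fragments limits double counting. The length and score thresholds, checked against reversed sequence, should keep chance matches low, although they will also exclude some old, decayed copies.

Neither control, however, can detect a real repeat carrying the wrong name. Such a repeat disappears from the reversed assembly and returns faithfully in the second assembly, exactly as a correctly named one does. This matters in zebrafish because many of its DNA transposons are nonautonomous and have no transposase by which to classify them. A family may be labelled from a short terminal resemblance or an embedded piece of another element. One such error might barely alter the large hAT total, yet supply most of the copies attributed to a small superfamily. Domesticated genes such as pgbd5 could also give piggyBac matches, though too few to inflate a count greatly.

I expect genuine piggyBac elements to be present and am less sure what the Mutator total will contain. I am confident that the proposed totals alone cannot settle either case. They support a statement that a given number of loci match sequences labelled Mutator or piggyBac, but they do not establish presence or true copy number, and a zero would mean only that none was detected.

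Because the text singles out these two groups, I request that the families contributing to them be curated before publication. The authors should align copies with their flanks and look for the appropriate transposase, terminal inverted repeats and target site duplications, which are TTAA for piggyBac and usually about nine bases for Mutator. Presence and copy number should be reported from supported families, including nonautonomous relatives with matching ends, with the remainder listed as unconfirmed.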